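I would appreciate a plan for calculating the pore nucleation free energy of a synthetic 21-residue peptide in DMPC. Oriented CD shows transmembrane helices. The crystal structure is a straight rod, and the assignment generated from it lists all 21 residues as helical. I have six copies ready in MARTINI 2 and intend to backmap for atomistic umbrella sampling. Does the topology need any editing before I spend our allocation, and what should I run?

Use the topology as generated and follow the normal protocol. Editing is called for when a crystal kink becomes a coarse-grained hinge in a peptide that really spans the membrane. That can trap U shapes, which survive backmapping and inflate the free energy. Your assignment is already helical throughout, so there is no hinge to remove.

1. Define ξ as the smoothed fraction of slices in a transmembrane cylinder that contain water or phosphates. Make the slices 0.2 nm thick in MARTINI and 0.1 nm thick atomistically. Choose their number so that flat, peptide-free DMPC gives about 0.2 in each model.
2. Adsorb all six peptides on one leaflet. Pull to ξ = 0.7 over 50 ns with a force constant of 30,000 kJ/mol.
3. Hold there for 5 µs so that peptides can move into the defect. If none lines it, start again with the target raised by 0.025.
4. Continue to ξ = 1 in steps of about 0.1, spending 500 ns at each.
5. Take windows every 0.05 up to 0.7 and every 0.025 above it. Equilibrate each for 500 ns, then backmap.
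6. Sample each atomistic window for about 50 ns, with 5,000 kJ/mol up to 0.7 and 10,000 kJ/mol beyond. Drop the first 10 ns and combine the remainder by weighted histogram analysis.
7. Carry out the entire preparation for three replicas and for a bare membrane.

Support for this protocol is narrow and experience elsewhere is mixed, so confirm that it behaves for your peptide. Count spanning and U-shaped copies on either side of backmapping, see that tilt angles settle, and look for the profile to flatten where peptides begin lining the pore. Present the result as a computed estimate, since the approach's free energies have not been validated experimentally.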